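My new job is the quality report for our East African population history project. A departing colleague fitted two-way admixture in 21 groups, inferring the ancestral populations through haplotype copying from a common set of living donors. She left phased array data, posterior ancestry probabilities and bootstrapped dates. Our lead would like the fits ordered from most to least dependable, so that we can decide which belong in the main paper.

My instinct is to put the most divergent source pairs on top. But the software never saw those sources. It saw donors, and if each donor group resembles both sources equally, it had little to work with. An ordering by source Fst might be hardly better than a shuffle. I want Rst, which asks whether the donors lean towards one source or the other.

First I'll hand each segment to its highest-probability ancestry, giving partial genomes a and b. Any fit with a practically empty minor source goes aside, because I couldn't interpret its Fst.

Then I need F, the Weir–Cockerham Fst, for a against b and for each against every panel p. The reconstructions are patchy, so I must count samples site by site, and add up numerators and denominators before taking the ratio.

The key calculation is [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). Its average across panels is Rst. There's no pass mark, and changing panels changes the value, but our shared donor set lets me rank all the usable fits.

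Beside it I'll report expected r², approximately [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], where X is the haploid ancestry probability and G counts positions. For whole individuals, X becomes X₁ + X₂ and the denominator gains 2ΣX₁X₂.

If accuracy and Rst are both low despite sizeable source Fst, I'll suspect our donors. If accuracy is low but Rst is high, I'll look at whether the event is old or very lopsided.

The lowest Rst fits need extra work. I'll see whether a single panel is nearest to both sources and get dates from an independent method. Her bootstrap intervals could be tight around dates that are far too recent. Expected r² also takes the model at its word, so I'll simulate admixture, keep the true sources out of the donors, and measure how much it overstates performance.

The report must say that Rst is only a modest indicator and hasn't been widely tested. Plotting both it and source Fst against expected accuracy will show how they behave for us.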